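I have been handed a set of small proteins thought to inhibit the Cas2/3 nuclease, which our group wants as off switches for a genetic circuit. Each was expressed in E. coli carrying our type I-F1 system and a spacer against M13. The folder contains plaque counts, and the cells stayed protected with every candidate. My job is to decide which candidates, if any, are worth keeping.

If I rushed, I would reject them all and might discard a perfect inhibitor. Cascade can suppress M13 unaided, so inhibited Cas2/3, like a dead mutant, could leave protection unchanged. I need a strain with targeting Cascade and no Cas2/3 at our expression level. If it is equally protected, this folder cannot answer my question.

What would depend on the nuclease? Efficient interference against a multicopy plasmid should. I will transform each strain with one carrying the PAM and exact protospacer, and separately with a non-target version. I will plate dilutions with inducer and all the selections, then take non-target over target colonies per microgram in at least three independent runs.

I should not expect complete inhibition to bring that ratio to one. Cascade hinders plasmids somewhat on its own, so I am looking for a fall towards the Cascade-only value. First I must see that the uninhibited system and that baseline differ by much more than my scatter. Any promising candidate then goes into a degradation reaction with purified proteins.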